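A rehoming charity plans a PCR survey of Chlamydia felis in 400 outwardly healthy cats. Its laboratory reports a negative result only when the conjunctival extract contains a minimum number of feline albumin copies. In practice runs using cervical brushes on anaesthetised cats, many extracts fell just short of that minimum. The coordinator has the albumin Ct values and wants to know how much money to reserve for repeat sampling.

**Question 1. Can the coordinator multiply the current failure rate by 400?**

That would give the number of repeats for a collection method that probably ought to change. In healthy cat eyes, expect a small flocked swab to supply around fivefold more host DNA than a cervical brush, enough to lift many borderline samples over the minimum. Firm bristles loosen cells, but the device also has to touch the lining, carry the cells away and give them up in the tube. Better fit and release are plausible, unproven reasons for the swab's advantage. Keeping the cat still does not remove it.

**Question 2. How should the charity confirm the gain?**

Use both devices on each pilot cat, allocating eyes at random. For 80% power, the number needed is about 8 × (SD/difference)² + 2. Assuming an SD of 2 cycles for paired differences, detecting one cycle takes 34 cats. Recruit spares, because infected cats must be excluded, as must those with inflamed eyes, where inflammatory cells add DNA.

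Store and extract everything as the survey will. Run albumin qPCR in duplicate with a standard curve, and verify that tenfold dilution delays both sample types by about 3.3 cycles. Subtract each cat's mean swab Ct from its mean brush Ct, check the differences for normality and apply a paired t-test. The fold gain is (1 + E)^(mean difference), with E equal to 1 at perfect efficiency.

**Question 3. What goes into the budget?**

If the swab wins, multiply the fraction of pilot swabs below the minimum by 400 and by the cost of a repeat. Use that fraction's upper confidence limit for a cautious reserve. Local figures matter because the advantage has little support across different products and extraction kits. The charity should not promise more detected infections, since that requires comparing devices in infected cats.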